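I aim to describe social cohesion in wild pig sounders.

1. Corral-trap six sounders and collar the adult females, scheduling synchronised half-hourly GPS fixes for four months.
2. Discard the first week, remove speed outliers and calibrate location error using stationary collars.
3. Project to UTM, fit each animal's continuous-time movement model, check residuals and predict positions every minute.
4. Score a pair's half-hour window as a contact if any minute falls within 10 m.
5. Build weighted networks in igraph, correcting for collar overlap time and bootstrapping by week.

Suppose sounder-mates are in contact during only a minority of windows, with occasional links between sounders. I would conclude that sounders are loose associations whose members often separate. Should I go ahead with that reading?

The reading depends on whether a window without a scored contact means that two pigs were apart. Capture disturbance is an unlikely source of false separation because the first week is discarded. Unequal collar lifetimes are handled by the overlap correction, and synchronised fixes prevent travelling companions from appearing separated merely through timing.

Interpolation is more troublesome. A pig can move hundreds of metres in half an hour, and predictions every minute add no observations of that route. Each model is fitted independently, so companions' tracks may be smoothed differently even when the residuals look good. If location error is roughly 10 m per axis, two collars side by side would record positions within 10 m only about a fifth of the time. Calibration quantifies that error, but thresholding predicted positions discards the uncertainty. Accepting any minute in a window recovers some contacts, although those minutes share the same few fixes and are far from independent chances.

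Even perfect positions would leave a mismatch of scale. Sows foraging 30 m apart can travel together all day without registering a contact. A cohesive sounder and one that often splits could therefore both be in contact during a minority of windows. Occasional links between sounders do not distinguish these cases, since separate groups may share water or food.

The conclusion that sounders are loose associations should not be drawn from this result, because it very likely overstates separation, although real splitting remains possible. The one change is to measure cohesion from pair distances at the observed, synchronised fixes, defining separation as a distance well beyond location error and normal group spread, perhaps roughly 100 m, sustained over consecutive fixes. Only frequent episodes of that kind would support the proposed reading.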